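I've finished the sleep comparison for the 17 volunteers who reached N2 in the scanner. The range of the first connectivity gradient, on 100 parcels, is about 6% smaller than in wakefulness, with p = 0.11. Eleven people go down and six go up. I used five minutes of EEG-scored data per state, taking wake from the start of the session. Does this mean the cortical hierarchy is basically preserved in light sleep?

Not yet, because the result is inconclusive. Assuming a paired t-test, your numbers imply a 95% confidence interval from roughly a 14% contraction to a 2% expansion. That argues against a collapse, but allows either no change or a meaningful reduction. Your standardised effect is about 0.4, which 17 people would detect only about a third of the time. You would need around 50 for 80% power.

Range also measures only how far apart the extremes are. To see whether the hierarchy keeps its order, correlate each person's wake and N2 gradients, and compare that with the agreement between two equally long wake segments, if available. Align both states to one independent template, since the first two gradients can swap.

Before rerunning, I'd tackle measurement noise, as five minutes is short for an individual gradient. Use all the clean N2 you can match with wake, exclude arousals, and add the standard deviation of gradient scores, which depends less on two extreme parcels. Check your threshold and kernel too. Keeping the usual top 10% leaves only ten connections per parcel and can hide changes in weaker ones, so try keeping 50% and 90%, and repeat with 200 or 400 parcels. The usual normalised-angle kernel may also flatten state differences, so try cosine, checking that each affinity graph stays connected. Whether this helps in human sleep is uncertain, so compare direction and standardised effects across settings. Fix these choices beforehand and report them all as sensitivity analyses.

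Then check the baseline. Drowsiness during scored wake could shrink the difference, and taking wake first confounds state with time in the scanner. Later wake epochs, even in a subset, would help separate the two. Compare motion between states and repeat with and without global signal regression, since global fluctuations grow in light sleep.

To claim preservation, you need an equivalence test against an independently justified margin, and your current data would fail even at ±10%. For now, I'd write, with your exact interval substituted: "Gradient range was 6% lower in N2 (95% CI, 14% lower to 2% higher; p = 0.11), leaving a modest contraction unresolved."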